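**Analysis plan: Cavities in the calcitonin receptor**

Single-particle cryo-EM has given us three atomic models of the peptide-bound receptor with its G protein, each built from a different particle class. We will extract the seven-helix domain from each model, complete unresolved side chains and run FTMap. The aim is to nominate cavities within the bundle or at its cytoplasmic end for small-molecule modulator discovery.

Nomination will depend on within-model rank. The customary minimum of 16 clusters, set for soluble proteins, would exclude many real GPCR allosteric sites, and cryo-EM coordinates give no reason to reinstate it. We will also run FTSite and nominate cavities among either program's three highest in any model, flagging the peptide and lipid sites. Adjacent hot spots in one cavity, about 5 Å apart or closer, will be summed and reranked before rejection. Because support comes mainly from modulator-bound crystals, we will first check recovery on cryo-EM structures with known modulators.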